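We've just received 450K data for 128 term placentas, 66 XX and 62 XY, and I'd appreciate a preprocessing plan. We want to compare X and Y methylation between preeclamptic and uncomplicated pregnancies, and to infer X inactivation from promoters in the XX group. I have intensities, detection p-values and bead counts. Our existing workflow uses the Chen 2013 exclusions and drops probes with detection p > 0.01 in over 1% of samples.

Use a recent polymorphism annotation whose X coverage you have counted yourself. Chen's polymorphic list contains no X or Y probes. Its array-wide rate suggests over a thousand X losses, yet it would leave every variant-affected X probe in place. Your autosomal workflow can stay as it is.

1. Merge each candidate list with the manifest and count unique probes on each chromosome. No X entries means that coverage is missing. A Y count between zero and nine is ordinary and may be correct.

2. Pick a current list that passes this check, preferably one considering the last five probe bases and the extension site. With minor allele frequency above 1%, plan on losing about 150–180 X probes, or 1–2%. Lists define polymorphism differently and the number truly affected is uncertain, so compare what your candidates flag. If your participants' ancestries are poorly represented in the reference, also inspect fluorescence intensities for genetic artifacts.

3. Audit the cross-reactive list on its own. Chen's does include both sex chromosomes. Such lists typically flag around 800–1,300 X and 115–175 Y probes.

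4. Evaluate Y detection and variability in the 62 XY placentas only. The XX samples give background there, so pooling would discard most Y probes under your rule. Bead counts and X detection can be assessed in all samples together.

5. For the inactivation analysis, consider dropping repetitive elements and cancer-testis gene promoters. Those promoters are usually methylated whatever the inactivation state. Verify alignment specificity for hits in any retained repeats or the X-transposed region.

6. Keep a table of losses per chromosome at each stage, and follow up surprising zeros or near-complete losses. Publish each list's reference version, frequency cutoff and real removals. Should you keep only the old polymorphic list, state that X was not filtered for polymorphisms.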